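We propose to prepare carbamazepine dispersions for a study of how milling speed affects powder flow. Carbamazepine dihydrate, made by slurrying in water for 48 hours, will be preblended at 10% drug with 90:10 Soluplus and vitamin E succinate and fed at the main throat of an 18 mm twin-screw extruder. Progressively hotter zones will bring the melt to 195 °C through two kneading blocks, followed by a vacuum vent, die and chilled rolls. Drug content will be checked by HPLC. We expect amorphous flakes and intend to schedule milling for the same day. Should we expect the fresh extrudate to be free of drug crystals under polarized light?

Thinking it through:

My first concern is the dihydrate, because it will lose water in the early zones and can turn into anhydrous crystals before it dissolves in the polymer. In a cool extrusion, those crystals might survive. Here, though, the melt itself reaches 195 °C, slightly above the roughly 190 °C melting point of the high-temperature form. That margin looks narrow, but carbamazepine dissolves in molten Soluplus well below its own melting point, and two kneading blocks should finish the job whichever form appears.

Could the released water cause trouble later? The dihydrate is about 13% water, so it contributes only about 1.3% of the blend. The hot barrel and vacuum vent should remove most of that, leaving little to plasticize the product or regenerate the hydrate.

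Next I consider crystallization on cooling. Carbamazepine alone crystallizes readily, and vitamin E succinate lowers the glass transition of the matrix. However, 10% is a modest loading in Soluplus, complete dissolution leaves no seeds, and chilled rolls quickly make the material very viscous. I see little opportunity for crystals to grow within a few hours. Some thermal degradation is possible at this temperature, but residence time is short and the planned HPLC assay would reveal substantial drug loss.

Under the microscope, rolled flakes may show diffuse strain birefringence, which I would distinguish from discrete bright particles or needles before calling anything crystalline.

So yes, I expect with fairly high confidence that the fresh extrudate will be free of drug crystals under polarized light. I would run the extrusion as proposed and schedule milling for the same day.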